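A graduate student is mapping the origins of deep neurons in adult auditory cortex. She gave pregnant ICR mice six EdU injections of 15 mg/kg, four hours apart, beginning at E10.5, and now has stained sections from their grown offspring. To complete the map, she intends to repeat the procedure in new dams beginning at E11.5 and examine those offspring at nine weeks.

1. What threatens her second cohort?

Tolerance appears to depend on stage. One day later, the same regimen can lose almost every pup to stillbirth or abandonment.

2. What should she do instead?

She should put survival first and give four 15 mg/kg injections, six hours apart. Survival on this schedule is not well quantified, so she should follow pilot litters through nursing.

3. How can she tell whether enough cells are labeled?

She should compare labeled subplate neuron density at birth with a single-injection control, expecting roughly a fivefold gain.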